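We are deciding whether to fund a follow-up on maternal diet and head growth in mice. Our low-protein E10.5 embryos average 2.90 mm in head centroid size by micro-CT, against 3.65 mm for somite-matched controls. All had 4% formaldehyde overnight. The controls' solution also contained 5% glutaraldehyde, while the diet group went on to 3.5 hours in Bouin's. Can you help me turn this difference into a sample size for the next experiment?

Put both groups on a fresh scale before calculating power, because your apparent diet effect may vanish. Bouin's can reduce head dimensions by a good quarter, compared with approximately 2–8% for glutaraldehyde mixtures. A shared 10–20% adjustment would leave that bias intact.

Divide the diet mean by 0.735 and the control mean by 0.92. Both land between 3.9 and 4.0 mm. Keep the raw values and divisors beside those estimates, and do not plan around the 0.75 mm gap.

This cannot establish that diet does nothing. The factors are approximate, and results elsewhere conflict. Get your own by sharing control litters between the two preparations, photographing each embryo immersed in the same orientation when fresh, fixed and scanned, and dividing later mean centroid sizes by the initial mean.

Then power the follow-up for the smallest difference that matters biologically, and process everyone alike. I would begin with your control fixative plus an hour in iodinated contrast agent. Validate shape independently, as heads can hold their size yet warp while being scanned in air.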